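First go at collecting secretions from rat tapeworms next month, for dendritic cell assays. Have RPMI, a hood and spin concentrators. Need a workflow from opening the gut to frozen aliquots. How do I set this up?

I'd culture intact adults in serum-free RPMI for 24 hours, then concentrate and exchange into PBS. Assuming Hymenolepis diminuta, start with 10 to 20 worms, at least three weeks after infection. Dendritic cells respond to traces of endotoxin, so use endotoxin-free reagents and plastics throughout.

1. Remove the small intestine promptly after culling, slit it lengthwise in warm PBS and let the worms float free. Set broken ones aside, as they leak somatic proteins.
2. Wash five or six times in warm PBS with 100 U/mL penicillin and 100 µg/mL streptomycin, changing dishes in the hood. Include 10 µg/mL ciprofloxacin, as gut worms can carry mycoplasma that survives the other two.
3. Incubate for an hour in RPMI with antibiotics, then discard that medium to reduce host carryover.
4. Culture at 37°C in 5% CO2, allowing roughly 10 to 20 mL per worm of RPMI with penicillin, streptomycin, 5 µg/mL ciprofloxacin and 25 mM HEPES throughout. Take worm-free medium through every remaining step as your control.
5. Collect and replace the medium at about four hours, and whenever it starts yellowing, finishing at 24. Discard flasks with bacteria or dead worms. Test each harvest by mycoplasma PCR and use only negatives. Mycoplasma escapes routine plating and endotoxin tests, and can pass 0.22 µm filters and activate dendritic cells.
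6. Spin at 500 g for 10 minutes to remove eggs, then 2,000 g for 20 minutes, and pass through a 0.22 µm PES filter. Keep everything cold.
7. Concentrate 50- to 100-fold in prerinsed 3 kDa units, then dilute tenfold in PBS and reconcentrate three times.
8. Sterile filter, measure protein by BCA and endotoxin by LAL, and freeze 25 to 50 µL aliquots in low-binding tubes at minus 80°C.

Try 5, 15 and 50 µg/mL on the cells, with and without LPS, since the effect may be suppression. Check viability, and aim for under 0.1 EU/mL in the well. Ciprofloxacin's benefit and dose aren't established for tapeworms, so first compare cultures with and without it for mycoplasma, motility and activity on your cells.

If yield is low, pool clean collections or extend to 48 hours while the worms remain active. If bacterial overgrowth is the problem, collect for only four to six hours. Run medium alone through the process beforehand to catch endotoxin sources. If your species is H. nana, agree containment first, because its eggs infect people directly.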